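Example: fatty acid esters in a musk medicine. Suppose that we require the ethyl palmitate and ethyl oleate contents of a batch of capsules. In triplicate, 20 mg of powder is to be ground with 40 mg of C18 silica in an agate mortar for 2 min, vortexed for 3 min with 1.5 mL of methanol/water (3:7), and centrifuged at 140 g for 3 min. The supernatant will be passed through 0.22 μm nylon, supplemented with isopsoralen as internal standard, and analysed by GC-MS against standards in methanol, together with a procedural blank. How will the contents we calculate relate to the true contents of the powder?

The step to examine is whether your solvent can take these esters back off the C18. Ethyl palmitate and ethyl oleate are extremely hydrophobic, with log P values of roughly 7 to 8, and grinding spreads them over a sorbent that retains exactly such compounds. Methanol/water at 3:7 is 70% water, which is a loading or washing solvent for them. With 40 mg of sorbent in 1.5 mL, a distribution coefficient of only about 40 mL/g would hold back half. I would expect it to be orders of magnitude higher, so nearly all the ester will be discarded with the pellet.

The little that dissolves may also adsorb to the nylon from such an aqueous solution. Evaporation is negligible by comparison, because these esters are high-boiling and there is no heating or drying step.

Your controls would not reveal the loss. Isopsoralen is added after extraction and filtration, the methanol standards never meet the C18, and the blank tests only for contamination. Your triplicates could agree and still be badly wrong.

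The calculated contents will therefore be far below the true ones, probably a few percent of them at most as a rough estimate, and possibly below detection. Extract instead with ethyl acetate or methanol/ethyl acetate (3:7), which also suits GC injection better, and use a PTFE filter. Add a similar ester absent from the sample, such as ethyl heptadecanoate, before grinding, and match the calibrant solvent. Confirm recovery by spiking the powder and re-extracting the pellet before reporting the batch.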